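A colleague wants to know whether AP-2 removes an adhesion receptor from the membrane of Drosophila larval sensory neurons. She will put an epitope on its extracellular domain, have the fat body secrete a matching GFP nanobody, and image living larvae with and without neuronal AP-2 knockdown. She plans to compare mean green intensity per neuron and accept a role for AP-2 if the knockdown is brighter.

This rule could discard a real uptake defect. In C. elegans PVD neurons, the equivalent reporter for DMA-1 dims under lifelong AP-2 loss. The favored explanation is that nanobody carried inside provides most of the light, though changes in expression, delivery or nanobody supply remain possible. The effect isn't established in flies, so she should check for it.

The most useful addition is to locate the green. She should image control, knockdown and epitope-free larvae identically, with a cytoplasmic red tag on the endogenous receptor and Rab7 in a third color, then total punctate and diffuse green separately. Substantial endosomal signal disqualifies brightness as a surface measure, and green outside Rab7 compartments may still be internal.

She should also compare red intensity, retention in the cell body and nanobody secretion. If production or delivery drops, dimming cannot be attributed to uptake. If they hold steady, selective loss of endosomal green supports reduced uptake.

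For the surface comparison itself, she should label and wash intact cells at 4°C, using dissected larvae that lack the secreted nanobody.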